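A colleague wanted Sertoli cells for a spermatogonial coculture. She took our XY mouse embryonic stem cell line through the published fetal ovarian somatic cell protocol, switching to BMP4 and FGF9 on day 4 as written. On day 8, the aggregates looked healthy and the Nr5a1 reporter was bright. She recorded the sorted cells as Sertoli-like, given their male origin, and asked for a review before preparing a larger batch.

These cells are probably ovarian-like, because this recipe yields high Foxl2 and little Amh even with a Y chromosome present. Nr5a1 cannot distinguish the two fates. She should repeat the run, preferably in 10% KnockOut Serum Replacement, and inhibit WNT from day 4 with 20 μM IWR1. The 20 ng/mL BMP4 and 2 ng/mL FGF9 should remain. Although BMP favors ovarian development in embryos, it does not prevent functional Sertoli-like cells from forming here. Before scaling up, she should confirm that day 8 cells have more Amh and less Foxl2 than untreated controls.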